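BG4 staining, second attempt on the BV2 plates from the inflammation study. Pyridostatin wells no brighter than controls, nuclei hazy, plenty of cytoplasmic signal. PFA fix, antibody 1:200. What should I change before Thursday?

My best bet is that cytoplasmic RNA is taking up the BG4 while too little gets into the nuclei. I'd change these, in order of priority:

1. Improve access and remove RNA. Limit 4% PFA to 10 minutes, permeabilise with 0.5% Triton for 15, then add RNase A at 100 µg/ml for an hour at 37 °C.
2. Reduce nonspecific binding. BV2 cells have Fc receptors, so block with anti-CD16/32 and 5% serum, and use rabbit anti-FLAG with a cross-adsorbed secondary. Try BG4 at 1:200, 1:500 and 1:1,000.
3. Check the optics. Foci blur through ordinary plastic, so use coverslip glass, a 60x oil objective and z-stacks.

Before Thursday, run spare wells with and without RNase, plus no-BG4 and DNase controls. Cytoplasmic signal that clears with RNase is RNA, while anything present without BG4 is detection background or autofluorescence. Real nuclear foci should largely disappear with DNase.

If the haze persists, pre-extract with cold 0.2% Triton in CSK buffer for a minute before fixing (on poly-lysine, as BV2 lift easily), or fix in 3:1 methanol and acetic acid.

Only judge pyridostatin once the foci are crisp. Count them per nucleus, with HeLa given 10 µM for 24 hours as a positive control. If your plates got LPS with or before the drug, add vehicle and pyridostatin wells without it. LPS can prevent the BG4 rise in macrophages, and might in BV2 too.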